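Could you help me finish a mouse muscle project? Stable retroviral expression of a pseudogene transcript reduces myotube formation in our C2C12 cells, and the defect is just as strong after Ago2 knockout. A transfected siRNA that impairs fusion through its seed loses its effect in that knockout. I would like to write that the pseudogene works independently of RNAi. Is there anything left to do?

This pattern can arise because other Argonautes also mediate seed repression, and expressed RNAs can stay active where transfected ones fail. Results differ between labs, so check your myoblasts directly. Express two known seed-acting shRNAs and a scrambled hairpin with your pseudogene's vector, selection and schedule. Confirm expression, and compare each with its negative control within each genotype. If Ago2 loss abolishes both hairpins' effects while the fusion defect remains, you have evidence against RNAi. Otherwise, write only that Ago2 is unnecessary here and RNAi is still possible.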